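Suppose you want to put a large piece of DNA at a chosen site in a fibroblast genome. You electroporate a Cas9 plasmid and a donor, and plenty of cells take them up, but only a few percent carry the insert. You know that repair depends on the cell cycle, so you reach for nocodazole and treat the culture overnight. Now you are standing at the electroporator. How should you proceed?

Turn the voltage down. Arrested fibroblasts are far easier to kill, and yesterday's safe pulse may cost you most of them. After a 15-hour arrest, start about a sixth lower, say 250 volts instead of 300. Your reward in knock-in will be modest, though. Next time, try skipping the overnight step and pulsing normally with 70 micrograms per milliliter of nocodazole in the cuvette. Apparent knock-in can climb about fourfold. This rests on one reporter system, and labs get mixed results, so count your survivors, run a solvent control, and sequence both junctions.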